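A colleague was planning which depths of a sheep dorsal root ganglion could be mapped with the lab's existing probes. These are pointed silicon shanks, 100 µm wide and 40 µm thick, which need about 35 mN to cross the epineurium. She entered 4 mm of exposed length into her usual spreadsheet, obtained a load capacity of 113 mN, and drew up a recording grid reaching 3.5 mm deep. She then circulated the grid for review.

The deepest sites cannot be reached reliably. Her 113 mN assumes a pinned tip (K = 0.7), yet ganglia shift and points slip on their curved sheaths. She should calculate the buckling load, π²EI/(KL)², with the fixed-free factor K = 2. Using E = 169 GPa and I = width × thickness³/12, a 4 mm length carries just 14 mN, so her apparent threefold reserve disappears. Exposed length L must stay below 2.5 mm, with a safety margin shortening it further. She should redraw the grid within that reach or obtain stiffer probes.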